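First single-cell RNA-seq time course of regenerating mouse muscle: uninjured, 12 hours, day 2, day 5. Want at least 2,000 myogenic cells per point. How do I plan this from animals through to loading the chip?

I'd enrich by FACS, because myogenic cells are only a few percent of the digest at 12 hours and day 2. Use three age- and sex-matched replicates per point, injuring both tibialis anterior muscles with 10 µl of 1.2% BaCl2 from a microsyringe. The common 50 µl kills more satellite cells and delays division, distorting your early points. Even 10 µl loses about half, so budget three mice per replicate, or two at day 5. Pilot uninjured, 12 hours and day 2 for yield, and check sections for uninjured patches, which contribute quiescent cells. Stagger injuries so each harvest day includes every time point.

Mince, digest with collagenase II and dispase for about 60 to 90 minutes at 37°C, filter at 40 µm and lyse red cells. Digestion itself activates satellite cells, so keep timing identical and consider including a transcription inhibitor such as actinomycin D.

Using a 100 µm nozzle, sort live singlets negative for CD45, CD31 and Sca1, and positive for integrin alpha 7. Keep that gate generous, as markers shift after injury. If you want the niche too, mix back some total live cells.

Aim for over 85% viability and 700 to 1,200 cells/µl in PBS with 0.04% BSA, counted after spinning. Loading about 8,000 cells per replicate on a 10x chip should recover roughly 5,000, leaving room for contaminants and filtering. Hashtagging replicates into one lane per time point saves money.

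Day 5 myofibres won't be captured, so use single-nucleus sequencing if fused cells matter.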